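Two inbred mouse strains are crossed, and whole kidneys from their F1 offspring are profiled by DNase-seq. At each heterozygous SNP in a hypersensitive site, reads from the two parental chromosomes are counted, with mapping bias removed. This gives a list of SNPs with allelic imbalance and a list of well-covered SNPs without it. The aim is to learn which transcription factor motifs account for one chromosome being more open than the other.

Begin with where the reads come from. A variant in a podocyte factor's motif can create imbalance through that factor only at sites the factor uses. The same motif also occurs by chance in tubule enhancers, where changing it does nothing. A kidney library merges all these sites.

Let b be the chance that a balanced SNP alters the motif, and suppose for now that it is equal everywhere. Among imbalanced SNPs in podocyte regions, the chance is b + e. If those regions hold a fraction f of all imbalanced SNPs, the kidney-wide rate is

f(b + e) + (1 − f)b = b + fe.

When f is a twentieth, only a twentieth of the excess remains. Matching on GC content leaves f untouched, whereas selecting podocyte regions raises it to one.

In reality, podocyte regions also have their own baseline, b′. Comparing their imbalanced SNPs with kidney-wide controls measures e + (b′ − b), which can be positive with no genetic effect. Only controls from the same regions isolate e. The procedure follows.

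1. Obtain an age-matched kidney single-cell ATAC atlas, which can come from other mice.
2. Group co-accessible regions by topic modeling, threshold their probabilities, and verify where they are open. Drop batch topics and keep shared regions separate.
3. Take both imbalanced and balanced SNPs from inside each set.
4. Calculate delta as the motif score of the more open allele minus that of the other. Call |delta| > 2 altered, and try nearby thresholds.
5. Run Fisher's exact test of imbalance against alteration. Correct over all motif and set pairs, and merge redundant motifs.
6. Sum delta over each set's imbalanced SNPs. Positive sums suggest opening, and negative sums suggest closing.
7. Test all sites together for kidney-wide factors.

The practical gain is not well established, so check it against a covariate-matched pooled test. Confirm candidates with expression and binding data.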